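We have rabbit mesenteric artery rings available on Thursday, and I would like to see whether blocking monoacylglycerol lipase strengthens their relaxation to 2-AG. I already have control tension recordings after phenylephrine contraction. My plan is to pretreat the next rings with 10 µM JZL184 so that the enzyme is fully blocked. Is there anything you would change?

Using excess inhibitor is customary, but JZL184 may itself relax arteries, making 2-AG look stronger than it is. Start at 300 nM for 40 minutes, which gives covalent inhibition time to develop and enhances the response in rat mesenteric vessels. The ceiling is uncertain even in rats, so establish yours first. Contract some rings, give only inhibitor or vehicle, and record for a complete curve's length. If JZL184 lowers tension, use less rather than adding phenylephrine. Should enhancement then be absent, lengthen the incubation before raising the concentration.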